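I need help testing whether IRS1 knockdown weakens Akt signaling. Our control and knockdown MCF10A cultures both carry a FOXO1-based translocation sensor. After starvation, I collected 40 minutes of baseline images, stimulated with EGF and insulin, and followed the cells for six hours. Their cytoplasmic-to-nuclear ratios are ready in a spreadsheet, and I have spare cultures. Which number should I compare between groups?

Compare the late response, using each cell's median ratio from 90 to 360 minutes minus its baseline median. For approximately the first hour, this sensor also responds to something besides Akt, so initial amplitudes could disguise your knockdown's effect.

Use the spare cultures to confirm the timing. Give vehicle, MK2206 or ipatasertib before stimulating, and expect a short-lived rise even with the drugs. Both inhibited responses should then remain negligible relative to vehicle. If that takes longer than 90 minutes, delay scoring equally for both groups.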